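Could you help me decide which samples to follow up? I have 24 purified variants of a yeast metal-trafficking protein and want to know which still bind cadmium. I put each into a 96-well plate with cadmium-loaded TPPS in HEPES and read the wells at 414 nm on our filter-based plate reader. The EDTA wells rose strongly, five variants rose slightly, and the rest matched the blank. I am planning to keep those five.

Proteins can bind metal-free TPPS and shift its absorbance toward the cadmium complex's 432 nm band, so a real binder may show nothing through your 414 nm filter. Keep all 24 for now. Repeat the plate in 50 mM HEPES–NaOH, pH 8.0, with 2 µM TPPS and 6 µM cadmium sulfate, adding 0.1% SDS once the complex forms to suppress dye–protein binding. Use about 0.05 mg/mL protein. Give each variant an extra well containing both protein and EDTA, which must rise at 414 nm. Because SDS may disturb folding, confirm hits and important negatives by detergent-free calorimetry.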